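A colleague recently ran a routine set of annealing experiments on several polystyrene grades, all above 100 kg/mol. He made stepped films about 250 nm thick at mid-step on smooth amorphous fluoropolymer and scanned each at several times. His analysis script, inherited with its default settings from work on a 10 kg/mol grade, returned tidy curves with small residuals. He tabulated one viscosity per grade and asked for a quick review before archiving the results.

The setting to inspect is the slip length, b. Zero is wrong on this coating, and about 30 nm would suit only the old, short chains. For all his grades, b should lie near a plateau of 300–350 nm. Its scale comes from the monomer size multiplied by the number of monomers between entanglements, so longer chains add little. Dewetting values would be far too large, probably because faster flow detaches adsorbed chains, although that explanation is inferred.

The flow is enhanced by roughly 1 + 3b/h₀, with h₀ the mid-step thickness. That gives about five for his films. His viscosities are therefore around fivefold low if the script used zero, and still three- to fourfold low if it used 30 nm. Small residuals offer no reassurance, because slip and lower viscosity yield very similar profiles.

Before archiving, he should heat matched films on silicon and fluoropolymer together. A no-slip fit on bare silicon gives the ratio of surface tension to viscosity. Holding that ratio and the measured thicknesses fixed, he can then fit the coated sample for b alone.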